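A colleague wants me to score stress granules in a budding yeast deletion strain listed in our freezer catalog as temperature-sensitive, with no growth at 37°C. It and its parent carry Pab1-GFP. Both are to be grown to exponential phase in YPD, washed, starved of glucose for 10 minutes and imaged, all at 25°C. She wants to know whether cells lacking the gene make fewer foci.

A rushed conclusion about a temperature-sensitive strain can charge the gene with a defect that preheating caused. That risk arises when cultures from YPD at 25°C are held at 37°C for an hour before glucose removal, since the hour alone inhibits Pab1-GFP granules. With such a schedule, I would want to see equally heated wild type before believing anything.

These cells never leave 25°C. The catalog describes how the strain grows when warm, but the gene is deleted, so its product is already absent and nothing needs switching off. Heat cannot account for a difference between these cultures, and testing shorter shifts would tell me nothing she has asked about.

What I need is the routine comparison. I'll harvest independent cultures at matched densities, stagger the washes so each gets the same starvation time, include fed samples, and score without knowing which strain is which.

The protocol goes ahead unchanged. If the parent induces well and the deletion strain consistently makes fewer foci, I'll tell her that the strain has a granule defect.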